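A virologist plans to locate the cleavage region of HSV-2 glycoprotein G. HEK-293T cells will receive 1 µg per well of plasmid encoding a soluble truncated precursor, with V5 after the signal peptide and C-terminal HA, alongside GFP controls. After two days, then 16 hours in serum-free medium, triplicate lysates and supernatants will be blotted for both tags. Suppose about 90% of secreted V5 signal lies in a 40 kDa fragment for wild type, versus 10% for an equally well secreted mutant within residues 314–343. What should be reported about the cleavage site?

Glycoprotein G of HSV-2 is cleaved in the secretory pathway, releasing an N-terminal fragment. V5 follows that fragment and any uncut precursor, while HA follows the C-terminal portion. The cleaved share of secreted V5 therefore measures processing.

Could a truncated, plasmid-expressed protein be cut in a way that never happens during infection? It would have to meet a different protease or expose a new site. However, the soluble precursor passes through the same host secretory compartments, and a roughly 40 kDa product fits the secreted fragment made by infected cells. Its loss after a local mutation also argues against general degradation, so the construct is a reasonable model. Equal secretion makes gross misfolding or retention unlikely.

The report should state that the mutation reduces the cleaved share from about 90% to 10%, showing that sequence within residues 314–343 is required for efficient cleavage and placing the likely site within or immediately beside that region. The blots locate the region, without identifying the exact peptide bond.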